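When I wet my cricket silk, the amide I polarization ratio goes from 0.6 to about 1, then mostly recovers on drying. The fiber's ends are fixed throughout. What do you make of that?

My best bet is that water plasticizes the silk and lets it reversibly lose alignment. Assuming your ratio is parallel over perpendicular, 0.6 means that the carbonyls lie mainly across the fiber, as expected for extended chains along it, while 1 suggests little net carbonyl orientation. Fixed ends prevent overall shortening, but segments can still reorient, and a fiber that lengthens when wet goes slack. The recovery suggests that a framework, probably β-sheet crystallites, survives and guides the chains back.

However, aligned crystallites should retain some anisotropy, so a ratio of fully 1 makes me suspect that one of these is contributing too:

- Water has a bending band near 1640 cm⁻¹, under amide I, which can pull the ratio towards 1. Subtract a water spectrum taken beside the fiber in each polarization, or use D₂O, which moves that band to about 1200 cm⁻¹. Expect exchange to shift amide I slightly.
- The swollen fiber may bow, twist or move out of focus. Watch it during wetting, refocus, and record parallel, perpendicular, then parallel again. If just taking up the slack restores the ratio, lost tension or geometry was responsible.

The quickest check is in your existing spectra. Fit the narrow β-sheet component near 1670 cm⁻¹ separately from the broad remainder. If it stays polarized, the crystallites remain aligned and the change comes from disordered chains, helices or water. If it keeps its shape but loses polarization, the sheets are tilting or the fiber has moved. If it weakens relative to the CH band near 1450 cm⁻¹ in both polarizations, the structure itself is probably changing.

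Real disorientation should also show in amide III. Aligned α- and 3₁-helices have opposite amide I anisotropies and can cancel, so a shift in their balance could mimic disorder. Whether that happens in cricket silk is uncertain, so check the helical bands near 1266 and 1416 cm⁻¹ in your H₂O spectra (1241 cm⁻¹ also contains β-sheet). If they stay polarized, the helices are probably still aligned. Call them random only if these bands are isotropic too.

Next time, take three fibers through two wet and dry cycles each, at low power and matched drying humidity. A shortfall only in the first cycle suggests relaxation of strain from spinning or mounting, while a growing one suggests slippage or damage. If immersion remains ambiguous, step up the humidity instead, which avoids bulk water.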